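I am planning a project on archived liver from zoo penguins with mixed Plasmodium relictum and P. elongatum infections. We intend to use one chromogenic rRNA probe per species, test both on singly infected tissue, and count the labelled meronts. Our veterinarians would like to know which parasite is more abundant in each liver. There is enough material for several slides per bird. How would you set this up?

Give each liver an independent total by including a Plasmodium genus probe. With one probe pair in co-infected blackbirds, summed species counts can fall below the genus count even though specificity controls pass. Dividing by that sum conceals the missed meronts and could favour the wrong species. Whether this carries over to penguins and your probes is an open question, so check each specimen.

1. Cut four consecutive 1–2 µm sections and hybridize them in one run with genus, relictum, elongatum and genus probes.
2. Count several matching regions to obtain A for relictum, B for elongatum and the genus mean G. Treat sparse counts as inconclusive.
3. If A + B is close to G, use A/(A + B). If it is higher, examine cross-hybridization and genus staining.
4. If it is consistently lower, beyond the variation between genus slides, list 1 − (A + B)/G as unassigned. Relictum's share lies between A/G and 1 − B/G, and elongatum's between B/G and 1 − A/G.

A gap cannot distinguish weak detection from meronts lacking the targets. The limits hold either way, given specific species probes and a genus probe that finds virtually everything. They are a sensible first approach, though not validated in tissue. In livers with a gap, name a predominant species only when its lower limit is clearly above half.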